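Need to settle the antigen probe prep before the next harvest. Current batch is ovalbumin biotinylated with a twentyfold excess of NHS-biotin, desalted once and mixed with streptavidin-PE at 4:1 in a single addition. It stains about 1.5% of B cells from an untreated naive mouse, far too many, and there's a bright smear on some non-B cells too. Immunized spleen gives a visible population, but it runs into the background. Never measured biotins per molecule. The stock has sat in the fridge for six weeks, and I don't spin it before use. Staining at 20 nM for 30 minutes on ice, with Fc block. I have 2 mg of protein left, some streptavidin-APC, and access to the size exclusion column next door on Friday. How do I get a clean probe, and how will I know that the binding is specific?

The likeliest problem is aggregation, because ovalbumin carrying several biotins crosslinks streptavidin-PE, and six weeks of storage without spinning adds to it. Some cells will also bind PE or streptavidin itself, and leftover free biotin may be weakening your real signal. I'd remake it with 1 mg and keep the rest in reserve.

- Biotinylate at about 2 mg/ml in PBS with a 1.5- to 2-fold molar excess of freshly dissolved NHS-biotin for two hours on ice. One milligram is about 22 nmol.
- Run the size exclusion column on Friday and keep the monomer peak, near 45 kDa, which removes both aggregates and free biotin.
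- Aim for one biotin or slightly less per molecule. HABA is insensitive here, so use a streptavidin gel shift with unboiled samples to estimate the biotinylated fraction.
- Add streptavidin-PE to the ovalbumin in five portions, ten minutes apart, ending at four biotinylated ovalbumins per streptavidin. Check whether the stated concentration includes the PE. Make an APC tetramer separately.
- Store dark at 4°C, and spin at about 15,000 g for ten minutes before every use.

Titrate from 1 to 10 nM on naive and immunized spleen, keeping your Fc block. Exclude dead cells, doublets and a CD3, F4/80 and Gr-1 dump, then count B cells on the PE/APC diagonal. Streptavidin binders also land there, so preincubate for ten minutes with a decoy of biotin-saturated streptavidin in a third colour.

The best specificity test is preincubation with 10 µM unlabelled ovalbumin, which should remove most of the immunized population while the same amount of BSA leaves it intact. Naive staining should fall below roughly 0.1%, and immunized binders should be enriched for germinal centre or switched cells.

If the harvest comes first, spin the old probe and use it at 5 nM with the dump and decoy. If the new batch stays dirty, directly labelled ovalbumin in two Alexa Fluor colours works well for high-affinity cells.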